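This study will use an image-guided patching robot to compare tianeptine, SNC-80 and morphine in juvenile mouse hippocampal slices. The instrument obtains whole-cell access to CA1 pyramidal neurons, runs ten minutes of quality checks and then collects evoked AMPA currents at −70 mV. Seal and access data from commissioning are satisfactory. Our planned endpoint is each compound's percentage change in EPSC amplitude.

Primary estimates will require 100 µM spermine in the robot's pipettes. Otherwise, polyamine loss during quality checks could inflate currents and conceal enhancement. Tianeptine and δ agonists seem to remove postsynaptic polyamine block, an action that survives GABA-A antagonism.

Sampling will start at membrane rupture to verify stability, and change from baseline will be calculated 10–20 minutes after dosing, with inhibition blocked. Given conflicting findings elsewhere, alternating spermine-free runs will test local relevance. Morphine may only disinhibit, even with polyamines retained, so it will be analysed both with and without GABA-A blockade.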